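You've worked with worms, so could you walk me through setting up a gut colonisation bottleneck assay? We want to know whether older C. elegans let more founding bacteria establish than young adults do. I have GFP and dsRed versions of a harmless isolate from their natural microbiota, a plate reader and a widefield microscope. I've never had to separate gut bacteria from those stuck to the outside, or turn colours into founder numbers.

I haven't handled worms myself, but the standard approach is to feed a 1:1 mix, clean the worms and plate them individually. Use the plate reader to match densities and compare growth, and the microscope to score colonies.

Stagger synchronised cultures so day 1 and day 7 adults are tested together, transferring daily on OP50 to remove progeny. Feed the mix for about four hours, trying undiluted, 1:10 and 1:100 in heat-killed OP50. Chase for 24 hours on unlabelled food to clear transients.

Wash three times in M9 with 0.01% Triton X-100, chill or paralyse with 25 mM levamisole to stop pumping, then treat with 1:1,000 commercial bleach for about 20 minutes at 4°C. Rinse, grind each worm separately and plate dilutions. Plate the last wash too, and pilot the bleach at both ages because old worms are fragile. Aim for 40 worms per age in each of three runs.

Mean founders per worm is -ln(fraction lacking green) plus -ln(fraction lacking red), counting uncolonised worms. If 30% lack each colour, that's 2.4 founders. Check whether green-only and red-only worms are similarly common, and dilute further if nearly all carry both. The sum still holds if one colour establishes less often, whereas judging by the two-colour fraction alone would mistake that imbalance for a tighter bottleneck.

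Older worms pump more slowly and accumulate OP50, so plate some straight after feeding to compare initial loads, using a medium that selects for your isolate.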